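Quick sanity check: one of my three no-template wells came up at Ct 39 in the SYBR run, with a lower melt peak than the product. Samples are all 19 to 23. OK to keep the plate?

Yes, keep the plate. A single no-template well at Ct 39 with a lower melt peak is almost certainly primer dimer, which forms sporadically in late cycles when the primers have nothing else to bind. Contamination with template or old amplicon would normally melt at the same temperature as your product.

You also have plenty of margin. Your latest sample is 16 cycles ahead of that well, which is roughly a 65,000-fold difference at good efficiency. A common rule of thumb asks for at least five cycles between the samples and any no-template signal, so this will have no meaningful effect on your numbers.

Before exporting, glance at the sample melt curves to confirm that each has a single peak at the expected temperature, with no shoulder where the control melted. If so, analyze as usual, without any background subtraction. Leave the well in your records with a note such as "one of three NTCs at Ct 39, low Tm, consistent with primer dimer."

Nothing needs changing for the next run. If the low peak starts appearing in most controls before about Ct 35, or you need to measure samples in the 30s, try reducing each primer to around 200 nM or raising the annealing temperature by a degree or two, then recheck efficiency with a dilution series. If a control ever shows a peak matching your product, that is the time for fresh water and primer aliquots.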